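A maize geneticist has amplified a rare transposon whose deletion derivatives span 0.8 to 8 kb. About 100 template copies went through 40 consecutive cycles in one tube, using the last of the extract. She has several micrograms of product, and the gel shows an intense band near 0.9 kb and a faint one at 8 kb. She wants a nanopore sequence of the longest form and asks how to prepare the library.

Start with how the tube acquired its contents. A template with N copies and gain g per cycle yields N × g^n molecules after n cycles. The ratio of short to long molecules therefore changes by (short gain / long gain)^n. Real gains vary as the reaction proceeds, so guessed values cannot supply a trustworthy number.

The formula is especially misleading when PCR is divided into ten-cycle rounds with bead purification and fresh mix between them. Long products can persist under those conditions, making fractionation premature. This sample, however, was cycled without interruption, and its gel already shows the short product dominating.

Because fluorescence follows mass, the molar ratio equals the intensity ratio multiplied by 8/0.9. Even equally bright bands would mean about nine short molecules per long one.

Ordinary size selection follows. Excise the 8 kb band, purify it gently, and calculate library input as fmol ≈ 1,515 × ng / 8,000. The resulting reads can establish the long form's sequence, but not its original frequency.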